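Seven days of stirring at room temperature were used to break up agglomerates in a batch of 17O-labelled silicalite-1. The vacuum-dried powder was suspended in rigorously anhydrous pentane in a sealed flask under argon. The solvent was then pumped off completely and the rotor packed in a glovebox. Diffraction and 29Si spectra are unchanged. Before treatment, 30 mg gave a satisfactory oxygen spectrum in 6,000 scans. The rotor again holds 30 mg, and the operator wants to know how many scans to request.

A hasty estimate would write off a third of the label after a week of stirring and request more than twice the necessary instrument time. Following the oxygen shows why that would be wrong.

If a fraction f of framework oxygen is replaced from a reservoir with isotope fraction xw, the enrichment changes from x0 to x = (1 − f)x0 + f·xw. Signal-to-noise scales as mx√N for mass m and N scans. At equal mass, an unlabelled reservoir therefore raises the required scan count by about 1/(1 − f)².

That correction matters when the liquid is water, which exchanges oxygen even with hydrophobic, low-defect silica zeolites and can leave their diffraction and 29Si spectra looking unchanged. Here the liquid was anhydrous pentane, which contains no oxygen, and the powder was dried and handled under argon. There was no reservoir to exchange with, so f = 0 and x = x0.

With mass and enrichment both unchanged, request the usual 6,000 scans and use the previous settings.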